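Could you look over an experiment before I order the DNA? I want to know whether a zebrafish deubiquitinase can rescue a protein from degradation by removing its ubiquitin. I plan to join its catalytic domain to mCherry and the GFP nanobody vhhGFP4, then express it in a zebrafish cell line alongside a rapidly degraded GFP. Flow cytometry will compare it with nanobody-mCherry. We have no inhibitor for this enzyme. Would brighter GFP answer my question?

You also need the same fusion with its active site disabled. Nanobody-mCherry lacks the enzyme's bulk and binding surfaces, so beating it does not establish catalysis. In human 293T cells, dead truncated USP7 held by vhhGFP4 can protect a GFP reporter almost as well as active enzyme. Treat that as a risk in your fish cells.

1. Order active, dead and enzyme-free constructs with both wild-type vhhGFP4 and its weaker R35Q variant. R35Q makes USP7 rescue depend on catalysis, though it can cost about half the activity.
2. Include mCherry alone and untethered active and dead enzyme.
3. Compare GFP among cells with equal mCherry, concentrating on the gap between each active construct and its dead partner.

If the free enzyme works well and its dead mutant does nothing, drop the tether. Otherwise, keep wild type only if its dead fusion stays near baseline. If that fusion is bright, move to R35Q, and claim catalytic rescue only where active clearly exceeds dead.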